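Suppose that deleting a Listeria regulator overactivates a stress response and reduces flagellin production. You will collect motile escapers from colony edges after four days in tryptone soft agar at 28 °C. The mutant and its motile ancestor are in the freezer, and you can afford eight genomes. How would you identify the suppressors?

Model answer. The selection rewards something that healthy cells could also improve. Wherever that is so, winners can carry both a correction of their defect and an unrelated advantage, and recurrence cannot distinguish them, since both are selected.

Here the correction is restored flagellin and the advantage is faster spreading. Even wild-type edges can acquire mutations in the switch gene fliM. Counting hits could therefore rank such a gene above suppressors dispersed through the stress pathway.

Because a gene altered in every escaper may be an adaptation to the plate, I would sequence both unselected parents, four independent escapers, and two independent wild-type edge isolates grown and picked identically. After subtracting parental variants, I would mark genes hit in both backgrounds as probable assay adaptations. I would sort the remainder, including large deletions, by pathway, favouring damage to activators of the stress response, and call these candidates until they were rebuilt in the unselected mutant.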